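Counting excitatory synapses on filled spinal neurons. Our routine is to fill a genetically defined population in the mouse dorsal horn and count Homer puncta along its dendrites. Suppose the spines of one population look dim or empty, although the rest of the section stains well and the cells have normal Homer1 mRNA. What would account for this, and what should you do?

Lumbar superficial dorsal horn GRPR neurons behave this way, so Homer probably undercounts their synapses. Reduced protein and epitope masking remain only candidate explanations.

For other populations, select bouton-facing spines blind to Homer in fill-only tissue, and change markers if they are faint more often than those of well-staining control cells. For GRPR neurons, proceed directly:

1. Give GRPR-CreERT2 mice intraspinal AAV9.flex.PSD95-tagRFP (4.95 × 10⁹ gene copies) plus AAV8.flex.GFP (2.58 × 10⁸), in 300 nl per site. The tag reveals sites with barely visible Homer, though a comparison of counts is still lacking.
2. Four to five days on, activate Cre with one or two 3 mg intraperitoneal tamoxifen doses. Allow two weeks for expression before fixing.
3. Keep only dendrites with both labels, since some express just one.
4. Mark spine and shaft puncta with boutons hidden, to avoid biased selection.
5. Compare spine density with fill-only controls, because surplus PSD95 might reshape synapses.
6. Reveal the glutamatergic boutons to confirm presynaptic partners, and report the tagRFP puncta that face them.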